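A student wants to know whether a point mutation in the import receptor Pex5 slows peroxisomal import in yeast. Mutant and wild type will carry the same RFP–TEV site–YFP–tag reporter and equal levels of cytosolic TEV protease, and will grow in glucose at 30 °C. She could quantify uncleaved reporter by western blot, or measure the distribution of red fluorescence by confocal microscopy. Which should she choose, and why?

Model answer: Both methods time transport against a competing reaction, so the result of that competition must remain fixed until it is read. When a transporter carries whole complexes, the competing enzyme may be delivered too, and molecules that escaped it at first are converted later.

Pex5 delivers folded cargo, probably sometimes with TEV attached. Reporter that wins the race can thus still lose its full-length band. A blot would narrow any gap between the strains, and a damaging mutation might be judged harmless.

She should choose microscopy, because RFP that has entered the peroxisome remains there even when cut from its tag. Using YFP to mark the organelles, she should measure B, the ratio of peroxisomal to cytosolic RFP brightness after background subtraction. The fraction imported ahead of cleavage is Bv/(Bv + 1 − v), where v is the share of cell volume occupied by peroxisomes. Normally v is about 0.0085, but a receptor mutation could alter it. She should estimate it for each strain, as mean peroxisome volume times number per unit cell volume, and then compare the fractions.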